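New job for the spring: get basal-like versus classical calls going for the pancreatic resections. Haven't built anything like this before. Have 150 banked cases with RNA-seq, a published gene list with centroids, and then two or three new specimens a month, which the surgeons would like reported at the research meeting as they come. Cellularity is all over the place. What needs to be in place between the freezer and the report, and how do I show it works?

I'll build a locked classifier that scores one specimen at a time, using the 150 banked cases as a fixed reference. Centring on two or three new cases would make each call depend on that month's arrivals.

I need these in place:

- Each specimen gets a tracked ID and a pathologist's cellularity estimate on an adjacent H&E. I'll macrodissect, aiming for at least 30% tumour, with laser capture as the fallback.
- Extraction and library preparation should match the banked cases. Starting limits are about 100 ng RNA, DV200 above 30% if FFPE, and 30 million read pairs, with a control RNA in every run.
- One versioned pipeline applies the published transformation and stored reference medians, then correlates each sample with both centroids.
- The report gives the call, both correlations, cellularity and QC, marked research use only. A narrow margin means indeterminate, while too little tumour means inadequate.

To show it works, I'll set pass criteria first, then do the following:

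- I'll reproduce the authors' calls on their data or TCGA, keeping only true ductal adenocarcinomas and aiming for at least 90% agreement.
- I'll compare my banked calls with PurIST, expecting roughly 15 to 20% basal-like by that method, with low GATA6 and high KRT5. Worse survival would be supporting evidence only.
- I'll re-extract about 20 cases spanning both subtypes and the cellularity range, and run them on different days, looking for at least 90% agreement among confident calls. Their scatter sets the indeterminate zone.
- I'll mix reads from clear cases with increasing stromal and normal pancreas reads to find where calls fail, and revise the cellularity limit accordingly.

If scores track cellularity, or the library method must change, PurIST becomes my main classifier, since its within-sample gene pairs need no centring. If waiting for sequencing runs is too slow, NanoString suits small numbers, after bridging on about 30 banked cases. I'll book the pathologist first and quote the surgeons four to six weeks per specimen.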